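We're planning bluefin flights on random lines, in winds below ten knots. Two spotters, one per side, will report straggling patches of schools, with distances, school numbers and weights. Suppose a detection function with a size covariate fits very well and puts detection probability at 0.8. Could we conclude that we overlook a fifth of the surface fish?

That inference rests on an object with negotiable edges. Draw the edges more generously and you have fewer objects, each credited with more. Something similar probably happens in cell sorting, when a red cell slips in beside a white one and both cells' RNA is attributed to one.

Your spotters may share out a patch that crosses the track, but give a faraway one a single entry. This mimics losing small patches with distance, so a good fit proves little. You could add 25% to the biomass when distance had cost you nothing.

Before fitting, graph total schools and total biomass in equally wide distance bands, since regrouping preserves both. A decline in those would support real losses, best modelled school by school. If they are flat, and bootstrapping transects makes a hidden decline unlikely, use a strip transect over that range.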